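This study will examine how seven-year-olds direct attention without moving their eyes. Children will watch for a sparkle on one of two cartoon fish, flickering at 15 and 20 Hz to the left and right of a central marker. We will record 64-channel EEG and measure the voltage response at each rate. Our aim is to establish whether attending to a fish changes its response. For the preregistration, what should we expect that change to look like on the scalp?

We expect posterior responses to both fish, but will not predict that attention acts where those responses are largest. In adults viewing constant lower-field flicker at 10 Hz on the left and 12 Hz on the right, scalp current density shows contralateral maxima and ipsilateral attention effects. That layout may not extend to children, our frequencies or voltage data. It does show that selecting channels by strength, even with conditions collapsed, can exclude the effect being sought.

We will therefore derive each child's attended-minus-unattended evoked power and inter-trial coherence at all 64 channels, separately for each fish. The primary analysis will be a two-tailed cluster-based permutation test across these channels, with 1,000 permutations and adjacency taken from our cap layout.

Figures will present attended, unattended and difference topographies together. A secondary analysis will contrast the effect at the pooled maxima with the effect at homologous sites in the other hemisphere, at each tag and its flanking bins.

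We will preregister the entire scalp as the search region for attention, and reserve peak channels for describing response size.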